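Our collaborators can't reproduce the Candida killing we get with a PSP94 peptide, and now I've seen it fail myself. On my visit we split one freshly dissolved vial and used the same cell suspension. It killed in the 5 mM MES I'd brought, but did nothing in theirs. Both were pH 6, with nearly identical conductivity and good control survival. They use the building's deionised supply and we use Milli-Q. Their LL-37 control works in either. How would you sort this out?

I'd suspect calcium or another trace metal in their water. Calcium inhibits Candida killing by PSP94, and micromolar contamination could affect a metal-binding peptide while barely changing the buffer's conductivity. LL-37 can tolerate such traces, so its activity doesn't clear the water.

Your split vial narrows this to the buffer, but more than the water differed. The next candidates are their MES lot, which can carry anionic impurities that bind peptides, and contamination from the titrant or bottle.

Make four buffers, crossing each water with each lab's MES powder, using the same NaOH and new plasticware. Check them on one pH meter and test them alongside both original buffers, with one peptide solution and one cell suspension. Use a dose that normally kills about 90%, so that inhibition shows clearly. If failure follows the water or the powder, replace that ingredient. If all four work, suspect their titrant, bottle or that particular batch.

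In the same experiment, add 100 µM EDTA to their original buffer, and 10, 30, 100 and 1,000 µM calcium chloride to yours. EDTA is a better choice than EGTA, which binds calcium much less tightly at pH 6. Recheck the pH and include peptide-free controls for each condition, since EDTA can itself affect Candida. Rescue of theirs implicates a metal, and inhibition of yours at low doses makes calcium plausible. ICP analysis of both buffers for calcium, magnesium, zinc, copper and iron will show what to add back as confirmation. If failure follows the water but EDTA does nothing, suspect organic material from the deioniser.

Meanwhile, send them your buffer, and have both labs use 18.2 MΩ·cm water and one MES lot. Ask them to save some suspect water and buffer in metal-free tubes now, because a cartridge change could erase the evidence. If calcium is responsible, report the inhibitory concentration, as it affects where the peptide could work in the body.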